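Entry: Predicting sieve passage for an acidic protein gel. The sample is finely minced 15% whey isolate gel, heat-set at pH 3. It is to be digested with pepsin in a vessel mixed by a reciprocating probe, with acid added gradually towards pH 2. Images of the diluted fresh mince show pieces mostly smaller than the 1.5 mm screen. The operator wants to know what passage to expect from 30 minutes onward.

Expect nearly complete passage, as the images suggest. Pictures of fresh mince overpredict passage when this gel is tumbled in a digest started at pH 3, where about a fifth of its nitrogen stays on the screen at 30 to 90 minutes. Your procedure uses a probe with gradual acidification, and under those conditions nearly all of it passes by 30 minutes. That does not make the procedure closer to a real stomach. Compare the imaged sizes with the opening as usual, and report the prediction with your mixing and acidification conditions.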